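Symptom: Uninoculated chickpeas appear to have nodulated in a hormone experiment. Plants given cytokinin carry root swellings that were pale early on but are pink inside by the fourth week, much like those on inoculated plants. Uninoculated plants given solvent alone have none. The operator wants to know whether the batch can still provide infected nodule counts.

Likely cause: Cytokinin-induced chickpea pseudonodules can develop pink centres and peripheral vascular bundles without rhizobia. The pigment is unidentified and does not establish contamination.

Remedy: Keep the batch, but stop scoring by colour, especially in the inoculated cytokinin group, where it could inflate counts. Cut central sections from pink and pale structures alike. Stain with 0.05% toluidine blue (pH 4.4), using inoculated solvent plants and uninoculated cytokinin plants to adjust timing. Infection shows as large central cells with dark purple contents. Uninfected structures show only smaller cells, unstained inside, across several sections. Ignore walls and log decayed material as unscorable. For large harvests, multiply each plant's total by the infected fraction of its own random sample.

Confirmation: This effect is thinly documented, so check about ten suspected pseudonodules from different plants alongside true nodules. Surface-sterilise in 1% sodium hypochlorite for five minutes, rinse, crush and plate on rhizobial medium at 28°C. Treat isolates as rhizobial contamination only if they nodulate sterile-grown chickpea without cytokinin.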